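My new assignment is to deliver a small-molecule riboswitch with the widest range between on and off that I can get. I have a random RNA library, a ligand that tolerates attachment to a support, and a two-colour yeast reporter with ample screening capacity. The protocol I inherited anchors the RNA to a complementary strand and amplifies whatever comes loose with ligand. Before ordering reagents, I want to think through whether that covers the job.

What does an RNA need to survive this protocol? It must let go when ligand arrives, which usefully favours switching. Before that, it must hybridise, which the cell never asks of it. Capture-SELEX therefore penalises folds that occupy the docking sequence, and my best regulator could have such a fold.

That argues for dividing the library on day one. Half gets around seven capture rounds, with five-minute elutions at about 100 µM ligand. The other half stays apart for around ten rounds on a ligand column, with a blank preclear, twelve volumes of wash and elution at about 500 µM.

From capture rounds five and seven and column rounds six, eight and ten, I'll assay roughly 100 expressing clones each, scoring normalised fluorescence without ligand over that with ligand. When capture starts returning duplicates, all spare capacity moves to the late column pools, however dull they look. The 3/f rule says that 1,500 clones give me a 95% chance at something present once in 500.

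This is insurance based on sparse evidence. Retesting each arm's top performers will show whether it paid.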